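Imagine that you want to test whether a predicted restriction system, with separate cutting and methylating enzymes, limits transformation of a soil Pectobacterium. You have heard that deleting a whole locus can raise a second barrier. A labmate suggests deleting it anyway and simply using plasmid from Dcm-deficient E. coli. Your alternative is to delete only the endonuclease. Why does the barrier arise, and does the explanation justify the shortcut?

We know the switch. In P. carotovorum RC5297, the methyltransferase methylates and silences the promoter of a methylation-dependent nuclease gene. Delete the locus, and that nuclease attacks DNA bearing wild-type methylation. E. coli plasmid fares badly too, but Dcm is only a suspect, so the shortcut guarantees nothing.

Your isolate's whole-locus mutant would need testing with its own, wild-type and E. coli plasmid, followed by methyltransferase restoration if a barrier appeared. So choose the endonuclease-only deletion, use E. coli plasmid with unprotected sites, and divide the mutant's efficiency by the wild type's.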